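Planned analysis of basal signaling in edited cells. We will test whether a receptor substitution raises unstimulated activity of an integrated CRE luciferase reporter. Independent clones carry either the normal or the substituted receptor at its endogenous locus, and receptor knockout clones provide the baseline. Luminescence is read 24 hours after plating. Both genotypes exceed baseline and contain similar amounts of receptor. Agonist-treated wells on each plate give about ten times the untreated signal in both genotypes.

The standard 24-hour reading will be used. Earlier sampling or reduced plasmid is needed when overexpressed variants both push a reporter to its limit and become indistinguishable. These receptors are expressed from their own locus, and the agonist wells place basal output far below that limit, so the concern does not apply.

Each clone's untreated signal will be divided by the knockout signal on the same plate. We will report mean mutant induction over mean wild-type induction with a confidence interval, treating independent clones as the replicates.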